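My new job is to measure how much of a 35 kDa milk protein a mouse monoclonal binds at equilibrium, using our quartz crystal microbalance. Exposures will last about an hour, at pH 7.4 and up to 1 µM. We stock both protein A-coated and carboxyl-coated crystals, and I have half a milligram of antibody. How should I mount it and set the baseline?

The instrument reports the total on the crystal, so I would be measuring a small addition on top of a larger deposited layer. Deposits that look secure can come away when something new reaches them, and the reading then belongs to a different surface. Thin carbon coatings do this under enough ionic liquid: coverage is complete beforehand, yet droplets end up on exposed support.

With protein A, my antibody would be the coating and the milk protein the arriving liquid. I could subtract a buffer run, but it is known from biolayer interferometry that antigen binding hastens the release of certain antibodies from protein A. Buffer would miss that extra loss. Departing complexes could balance arriving antigen, and I would call equilibrium too soon and report too little bound. For this antibody on a microbalance, that is only a suspicion.

I'll couple it covalently to the carboxyl crystals and take the buffer baseline there. Before using protein A for convenience, I'll expose equal loads to 1 µM antigen, unrelated protein and buffer for two hours, and try antigen on an unrelated antibody. Induced release should show as faster mass loss with the matching pair alone. I'll switch to capture only if that is absent and the curves agree with the covalent ones.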